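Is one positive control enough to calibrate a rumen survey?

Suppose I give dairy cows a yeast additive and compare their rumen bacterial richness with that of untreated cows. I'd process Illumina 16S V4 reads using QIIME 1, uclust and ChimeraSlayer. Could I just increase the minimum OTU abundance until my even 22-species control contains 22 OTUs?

Best answer: You could reach 22 while throwing out real species. That workflow can leave a control several times too rich under modest filtering, and the software is the main cause. Delete OTUs seen only once or twice, apply a floor of 0.005% of all reads, and check the 22 identities. Should the excess persist, search it for chimeras and contaminants and replace uclust with mothur, UPARSE or a denoiser. Sequence a few rumen samples twice as well. Raise the floor only if it mostly removes sequences that fail to repeat and leaves your verdict on the additive intact.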